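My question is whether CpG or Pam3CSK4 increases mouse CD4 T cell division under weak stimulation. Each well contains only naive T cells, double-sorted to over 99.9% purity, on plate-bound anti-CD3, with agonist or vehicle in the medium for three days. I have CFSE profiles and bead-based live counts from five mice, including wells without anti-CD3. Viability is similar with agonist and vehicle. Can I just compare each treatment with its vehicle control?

Yes, that comparison answers your question. Proliferation becomes misleading when TLR agonists remain in culture with GM-CSF dendritic cells, which respond by releasing enough nitric oxide and prostaglandin E2 to arrest T cells. Those cultures need combined nitric oxide synthase and cyclooxygenase inhibition to reveal the underlying stimulation. Your wells contain only highly purified T cells activated by antibody, so the myeloid source of that suppression is absent and inhibitor arms are unnecessary.

Gate on live single CD4 cells, and locate the undivided peak using the wells without anti-CD3. Check in those same wells whether either agonist causes division by itself. Calculate a division index for each well and average the technical replicates. Then compare agonist with vehicle within each mouse, treating the mouse as the experimental unit and correcting for the two comparisons. Show live counts alongside, so readers can see whether extra division yields more cells.

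Report the outcome as an effect on T cells at this anti-CD3 dose. Any claim about adjuvant performance would need an immunisation experiment.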